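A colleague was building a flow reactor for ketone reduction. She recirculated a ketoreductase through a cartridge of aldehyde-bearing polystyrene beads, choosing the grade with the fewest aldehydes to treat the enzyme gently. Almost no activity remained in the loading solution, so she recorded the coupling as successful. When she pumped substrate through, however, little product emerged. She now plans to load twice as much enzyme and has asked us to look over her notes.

The bead grade deserves attention before the loading does. Sparse aldehydes are gentle on an inert support, but polystyrene adsorbs protein itself. Contact with that exposed hydrophobic surface probably harms the enzyme more than extra covalent bonds would. An emptied loading solution cannot show whether the captured enzyme still works.

She should try a densely functionalized grade beside the present one, using 5 mg protein per gram and equal contact times. She should also reduce some beads with sodium borohydride, wash them, and offer them enzyme. Any substantial uptake with the aldehydes gone reveals noncovalent adsorption.

She can then rank the grades by activity per gram of washed beads and calculate recovery as bound specific activity divided by free specific activity. If recovery stays poor and the reduced beads bind strongly, she should mask the surface with a hydrophilic layer such as polyethyleneimine.

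The evidence for dense functionalization is narrow and comes from lignin, so she should confirm the benefit in small batches before packing another cartridge.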